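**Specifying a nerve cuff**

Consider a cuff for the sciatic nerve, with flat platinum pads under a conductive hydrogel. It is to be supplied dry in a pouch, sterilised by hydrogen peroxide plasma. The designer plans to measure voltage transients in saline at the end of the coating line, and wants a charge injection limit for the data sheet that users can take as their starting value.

Measure the quoted limit on cuffs that have been sterilised and completely rehydrated. On platinum rings, PEDOT/PVA-taurine has a lower limit after drying and ethylene oxide, as measured in saline with 100 microsecond pulses. A different geometry and sterilant may behave differently, but that loss is reason to check any production-line figure. Charge storage capacity is an unsuitable check, as it initially misses the known loss.

Test each cuff after 24 hours in buffered saline. Apply charge-balanced biphasic pulses of constant phase width *t*, and find the current *I* at which the final cathodic voltage, minus the access voltage, equals −0.6 V versus Ag/AgCl. For geometric area *A*, the limit is *It/A*. Dry for a minimum of 24 hours, run the full sterilisation cycle, soak for 24 hours more and retest. The ratio of each cuff's later to earlier pad average gives the fraction retained.

The data sheet should state the post-sterilisation value with its pulse width, and instruct users to verify polarisation on the nerve.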